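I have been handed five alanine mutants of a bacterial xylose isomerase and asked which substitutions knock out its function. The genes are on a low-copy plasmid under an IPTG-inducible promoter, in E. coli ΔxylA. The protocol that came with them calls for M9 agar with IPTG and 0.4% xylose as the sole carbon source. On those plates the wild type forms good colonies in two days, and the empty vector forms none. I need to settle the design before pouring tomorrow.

The usual approach is to induce everything and see what fails, and its weakness is that plenty of a damaged enzyme can sometimes do the job. That matters when cells need only traces of the product. With a biotin enzyme, even a nucleophile mutant can grow when induced, and I would score without inducer as long as the wild type complemented.

Here, though, xylose is the only carbon source. Essentially all the carbon for biomass and energy has to pass through this isomerase. A trickle of residual activity will not build a normal colony, and even the wild type may need induction to keep up. I have no reason to hunt for minimal expression.

I will keep the IPTG and streak all five mutants beside the wild type and empty vector, with a glucose plate to confirm viability. After two days I will list those that fail on xylose as candidates. As always, I will check that their proteins are present and folded before calling any residue catalytic.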